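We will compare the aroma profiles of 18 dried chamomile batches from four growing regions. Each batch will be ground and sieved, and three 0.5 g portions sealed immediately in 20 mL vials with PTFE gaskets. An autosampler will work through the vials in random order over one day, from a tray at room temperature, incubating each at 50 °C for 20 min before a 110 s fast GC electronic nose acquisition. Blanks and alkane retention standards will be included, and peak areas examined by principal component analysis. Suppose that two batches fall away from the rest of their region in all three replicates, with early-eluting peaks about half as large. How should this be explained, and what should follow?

Your vials will differ in how long they wait on the tray, so it is fair to ask whether volatiles leak or change before injection. However, dried material in sealed, PTFE-faced vials should change little over a day at room temperature, and compounds entering the headspace remain available for sampling. To explain your result, waiting would have to halve the peaks, and all six affected vials would have to fall late in a random sequence while other late vials escaped. That is very unlikely, as is having six bad seals confined to two batches. Plotting early peak areas against injection time will check this with data you already have.

What the three portions do share is their grinding and their moisture content, neither of which the blanks or alkanes test. Grinding can drive off light compounds, and moisture affects their release into the headspace. Still, a twofold difference would probably need markedly different milling or dampness, which is unlikely with a common procedure and immediate sealing. Any moisture difference would itself be a property of the batch.

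I would read this as a real batch difference: those two release about half as much of their most volatile constituents. Drying, age or storage is the likeliest cause, especially if later peaks are preserved, although the profile alone cannot say which. Keep both batches in the analysis and report them as variation within their region. Then check their harvest, drying and packaging records, measure moisture, and run freshly ground portions beside a typical batch by headspace GC–MS to identify the depleted compounds.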